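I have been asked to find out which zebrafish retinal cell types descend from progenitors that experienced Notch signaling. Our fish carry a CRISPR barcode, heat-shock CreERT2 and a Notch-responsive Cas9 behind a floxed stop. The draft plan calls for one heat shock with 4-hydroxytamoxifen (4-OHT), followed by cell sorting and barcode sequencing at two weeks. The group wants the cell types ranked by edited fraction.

That ranking depends on unedited cells having been able to record. A shock probably supplies CreERT2 too briefly to unlock most cells, so I would expect only about a fifth of barcodes to be edited. Three widely spaced shocks would add little. Frequent mild pulses can reach roughly four fifths without noticeably harming survival, so I will change the induction first.

I will give 35 minutes at 37°C at 8 hours post-fertilization (hpf), then 10 µM 4-OHT overnight at 28.5°C. At 24 hpf, each carrier goes into its own PCR tube with 100 µl of 10 µM 4-OHT in embryo medium. With lid heating off, I will run 16 thermocycler rounds of 25 minutes at 37°C and 45 minutes at 28.5°C, replacing the drug after round four. Around 48 hpf, they get four more hours of drug in dishes, then a wash.

Deletions will grow, so I must keep short amplicons and report unmappable barcodes. The schedule rests on little evidence, all from one system. Before sorting anything, I will sequence cycled, single-shock and drug-free cycled siblings and follow survival through day six.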